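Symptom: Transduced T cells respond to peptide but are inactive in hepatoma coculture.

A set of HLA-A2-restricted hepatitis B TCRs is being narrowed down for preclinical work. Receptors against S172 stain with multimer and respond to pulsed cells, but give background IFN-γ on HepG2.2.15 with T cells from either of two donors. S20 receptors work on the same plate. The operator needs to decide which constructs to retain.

**Cause:** Pulsing loads HLA directly, whereas an unpulsed target must make and process enough protein to trigger the receptor. HepG2.2.15 expresses little envelope and may fall below the threshold of a modest-avidity S172 TCR. Cell background may also play a part. S20 controls cannot detect this gap, so trusting this line alone can cost every S172 construct.

**Remedy:** The first and third steps matter most.

1. Broaden the targets. Use HeLa with stable HLA-A2 and transiently transfected, full-length, epitope-matched S, alongside high-envelope HepG2-SML and HepG2.2.15. Include antigen-negative versions of both backgrounds. Begin future screens this way.
2. Plate TCR-positive effectors at 1:1 through 1:50. Record IFN-γ and viability, at 72 hours for hepatoma targets.
3. Accept a target as valid for S172 only after some S172 TCR responds antigen-specifically. If none does, boost antigen and also switch background. Treat other epitopes likewise.
4. Remove constructs for nonrecognition only when they fail on a valid target. Remove those that respond to antigen-negative cells too.
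5. Order the remainder within each epitope. CD8 peptide curves may overlap, so test purified, transduced CD4 cells for coreceptor independence. Rely on function, since multimer staining can overrate or underrate a receptor.
6. Verify finalists on infected, differentiated HepaRG with HLA-A2 introduced, because HeLa shows only that processing is possible. Withdraw hydrocortisone when adding T cells and stop at about two days, as the cells tolerate this medium poorly. Measure IFN-γ, ALT, HBeAg and viral DNA. Express DNA per well, because T cell proliferation distorts per-cell values.

**Caveats:** This false negative is documented for just one epitope and two TCRs. To investigate it, vary expression in one background, then compare backgrounds using the same construct at similar antigen and HLA levels. HepG2.2.15 remains suitable for S20, and no line proves presentation by patients' hepatocytes.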